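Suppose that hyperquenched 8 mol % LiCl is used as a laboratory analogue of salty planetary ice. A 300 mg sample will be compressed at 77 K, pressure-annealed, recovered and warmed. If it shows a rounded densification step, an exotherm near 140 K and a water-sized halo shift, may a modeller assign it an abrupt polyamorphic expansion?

Three observations agree, but agreement helps only if a rival explanation fails to predict them. A salty aqueous glass that merely compacts under load and recovers on softening can apparently produce all three. Here the salt-dominated glass probably softens close to where water transforms, so the model might contain a sudden expansion where the material has a gradual one. Evidence from different laboratories is mixed, and the sample itself must be tested.

The deciding question is whether it has two glass transitions or one. Heat it just through the exotherm, anneal for 30 minutes at 128 K, cool and reheat. A large step near 140 K on reheating is inconclusive. Relaxation is indicated when the first heating shows that same step, matching a concentrated reference, and lacks the transition near 120 K. If patterns taken every 2 K also slide smoothly over about 10 K, model the expansion as continuous.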